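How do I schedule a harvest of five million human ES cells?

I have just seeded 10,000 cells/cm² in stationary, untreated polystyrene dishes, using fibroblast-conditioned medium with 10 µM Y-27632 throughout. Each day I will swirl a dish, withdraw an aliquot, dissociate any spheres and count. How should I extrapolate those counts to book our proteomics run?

Those aliquots will miss most of your cells. With conditioned medium and sustained ROCK inhibition, sparse human ES cells stick to untreated plastic and multiply mostly apart, because their myosin II-dependent junctions weaken. Confirm this by inspecting the bottom on day 2, since the evidence comes from one laboratory. Then trypsinize replicate dishes and count what comes off. Estimate the hours remaining as doubling time × log₂(5,000,000/current total), provisionally using about 32 hours. Split every 3–4 days, and don't substitute mTeSR, in which they won't attach to these dishes.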